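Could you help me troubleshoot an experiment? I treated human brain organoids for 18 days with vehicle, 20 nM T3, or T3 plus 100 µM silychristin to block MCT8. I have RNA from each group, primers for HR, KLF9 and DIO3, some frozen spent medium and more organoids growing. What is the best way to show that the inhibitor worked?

Base your answer on how much T3 disappears from the medium. Weeks of silychristin plus T3 can raise your three transcripts above T3 alone, just as deiodinase inhibition does. If you require a decrease, you could discard a successful experiment.

1. Repeat your groups, adding organoid-free T3 wells and T3 plus 30 µM iopanoic acid, a deiodinase inhibitor. Start inhibitors 24 hours before T3.
2. After chronic exposure, collect medium at a fixed time, 48–72 hours after the last complete change, for LC-MS/MS.
3. Calculate depletion = 1 − (T3 with organoids / T3 without organoids). Inhibition should clearly reduce it, perhaps by half. Check size and apoptosis, because tissue loss also reduces it.
4. Measure 3,3′-T2 and 3′-T1, and calculate T2 / (T2 + T1). Reduced depletion with a share resembling T3 alone suggests transport inhibition. A much higher share suggests deiodinase inhibition.

Keep qPCR as supporting evidence. The transcript increase is unexplained and the evidence comes from one laboratory using high doses, so set cutoffs from pilot batches of your line.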